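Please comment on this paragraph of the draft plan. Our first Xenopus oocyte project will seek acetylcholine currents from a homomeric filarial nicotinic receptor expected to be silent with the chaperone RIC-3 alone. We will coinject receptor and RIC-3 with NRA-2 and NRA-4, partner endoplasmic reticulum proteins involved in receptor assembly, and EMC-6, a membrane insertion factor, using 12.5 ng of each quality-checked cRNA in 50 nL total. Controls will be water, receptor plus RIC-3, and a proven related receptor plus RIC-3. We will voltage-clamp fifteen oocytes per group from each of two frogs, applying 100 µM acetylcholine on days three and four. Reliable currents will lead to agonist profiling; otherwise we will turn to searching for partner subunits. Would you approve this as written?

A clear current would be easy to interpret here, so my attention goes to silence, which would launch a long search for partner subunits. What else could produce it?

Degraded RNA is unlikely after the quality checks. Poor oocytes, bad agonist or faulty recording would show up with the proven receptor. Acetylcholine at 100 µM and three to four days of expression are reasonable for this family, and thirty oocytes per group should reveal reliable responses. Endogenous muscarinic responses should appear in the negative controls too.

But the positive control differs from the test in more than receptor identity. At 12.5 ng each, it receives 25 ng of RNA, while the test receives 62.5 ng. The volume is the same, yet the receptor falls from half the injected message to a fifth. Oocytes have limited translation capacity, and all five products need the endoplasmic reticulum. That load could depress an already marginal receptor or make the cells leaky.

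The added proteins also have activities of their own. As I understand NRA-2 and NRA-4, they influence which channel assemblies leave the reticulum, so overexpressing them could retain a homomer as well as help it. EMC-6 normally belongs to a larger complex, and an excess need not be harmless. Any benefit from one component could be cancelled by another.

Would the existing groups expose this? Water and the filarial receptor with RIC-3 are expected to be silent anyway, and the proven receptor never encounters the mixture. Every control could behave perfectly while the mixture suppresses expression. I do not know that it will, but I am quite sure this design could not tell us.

Could I settle it by giving the mixture to the proven receptor? That would reveal gross overload or toxicity, but a receptor that assembles readily may tolerate, or even benefit from, conditions that hold back a marginal one. Its currents could stay healthy while the filarial receptor was suppressed. The test has to use the filarial receptor itself.

Since any helper might cancel another's benefit, each needs a chance alone. That includes separating NRA-2 from NRA-4, because supplying both partners could be what strengthens retention. Single additions also cut the load from 62.5 to 37.5 ng, easing competition for translation, and need no new reagents.

I would therefore ask for a revision. Keep the three controls, and replace the pooled group with three groups receiving receptor and RIC-3 plus just one of NRA-2, NRA-4 or EMC-6. Use 12.5 ng of each cRNA in 50 nL, and record fifteen oocytes per group from each frog side by side on days three and four. Any rescue may be small, so judge it against receptor plus RIC-3 on the same day.

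Profile agonists with the best reproducible condition, adding another helper only if it raises the current. If all three single additions are silent, try pairs before turning to partner subunits.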